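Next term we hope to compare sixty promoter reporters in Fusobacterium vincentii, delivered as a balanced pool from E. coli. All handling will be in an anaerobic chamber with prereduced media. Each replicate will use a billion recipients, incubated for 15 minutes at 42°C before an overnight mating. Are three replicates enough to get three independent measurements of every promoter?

Oxygen injury is the first thing most would ask about, and your chamber takes care of it. The weaker point is that replication depends on each item making an improbable crossing every time. A conditioning stress can't be trusted to improve those odds in a new species, since bacteria respond to different ones.

If F. vincentii resembles F. animalis, at 10^-8 to 10^-7 transconjugants per untreated recipient, each replicate will hold 10 to 100. You need about 425 for a 95% chance of including all sixty. Many promoters would lack three measurements, and some might have none.

Before fixing the design, compare no treatment, your heat step, and 12% ethanol for 15 minutes, washing the recipients before adding donor. Ethanol raises efficiency about fourfold in one F. animalis strain, where that heating has no significant effect, but the reason is unknown and your species may differ. Use several split cultures, count survivors, and favour the highest total yield. Divide 425 by the efficiency you obtain, add a margin, and use that many recipients per replicate.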